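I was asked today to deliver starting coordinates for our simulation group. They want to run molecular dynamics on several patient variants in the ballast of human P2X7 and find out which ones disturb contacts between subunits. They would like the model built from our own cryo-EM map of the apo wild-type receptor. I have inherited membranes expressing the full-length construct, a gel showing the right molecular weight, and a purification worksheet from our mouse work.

The simulations need ballast contacts, and I can only model those if I have cytoplasmic density. That makes the extraction line on the worksheet my biggest concern. It specifies 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS), which suits mouse P2X7. Human needs about twice that CHS. If I copy it, I could get good extracellular and transmembrane domains and nothing to build where the variants sit. Worse, I might tell the simulators that the region is naturally mobile.

So I will extract at 40 mM DDM and 17 mM CHS. For my final 100 mL, that means 2.04 g DDM and 1.03 g CHS Tris salt. Our 10:1 premix cannot provide this ratio, so I need to set aside time to sonicate a fresh stock into solution.

I will homogenize the membranes in 50 mM Tris pH 8.0, 150 mM NaCl and 15% glycerol, add the stock, and rotate for 90 minutes at 4 °C. An hour at 186,000 × g, equally cold, will clear the extract. My affinity buffer stays Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Gel filtration also stays the same, in 20 mM HEPES pH 7.0, 100 mM NaCl and 0.5 mM DDM.

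The support for 17 mM is qualitative, and I don't know that it is optimal. Before promising coordinates, I will therefore run 3D classification on a pilot collection, looking for otherwise matching classes with and without the cytoplasmic region. I will log the complete fraction for each batch. If it is poor and the purified protein is uncleaved, CHS is the first thing I will reconsider.

I may see two CHS molecules per subunit in the outer leaflet, but I won't pass or fail the sample on those. I will hand over a model once the cap, C-cys anchor and ballast are supported by density.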